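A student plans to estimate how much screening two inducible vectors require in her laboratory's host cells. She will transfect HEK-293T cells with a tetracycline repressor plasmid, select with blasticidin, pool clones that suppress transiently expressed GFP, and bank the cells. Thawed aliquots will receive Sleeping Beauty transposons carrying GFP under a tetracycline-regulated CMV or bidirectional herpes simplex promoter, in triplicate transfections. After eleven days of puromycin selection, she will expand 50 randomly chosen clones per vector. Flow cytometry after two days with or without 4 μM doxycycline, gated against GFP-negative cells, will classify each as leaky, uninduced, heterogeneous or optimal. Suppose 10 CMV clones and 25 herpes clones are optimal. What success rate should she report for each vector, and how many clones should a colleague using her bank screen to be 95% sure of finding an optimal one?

I first want to know what differs between the two sets of clones besides the promoter. The bank is a pool, so its cells will vary in repressor level, and some clones may leak because of their host cell. That could matter if she were claiming a rate for any repressor line. Here both vectors sample the same pool, with 50 clones each from triplicate transfections, and the colleague will use that bank too. The variation is part of the screening burden she wants to measure. It would take substantial drift during culture to spoil the prediction, which is unlikely with comparably handled aliquots.

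Then I consider the gate. Both vectors are judged against GFP-negative cells, and that does not cancel promoter strength: a weaker promoter can keep its leak below autofluorescence more easily. This could explain part of the herpes vector's advantage, but its clones must also induce uniformly to count as optimal. The classification therefore remains a fair practical one, provided the colleague wants the same standard of performance. A very toxic cargo could demand a stricter one.

The arithmetic is then simple. With success probability p, the chance of finding nothing among n clones is (1 − p) raised to the power n, and I need that to be at most 0.05. For p = 0.2, fourteen clones give 95.6% confidence of a success, and for p = 0.5, five give 96.9%.

I would have her report 20% for CMV and 50% for the herpes promoter, with approximate 95% intervals of 11–33% and 37–63%, as rates among expanded puromycin-resistant clones from this bank. A colleague following her protocol should screen 14 CMV clones or 5 herpes clones. Anyone wanting a margin for uncertainty in those rates could use the lower limits and screen about 26 and 7.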